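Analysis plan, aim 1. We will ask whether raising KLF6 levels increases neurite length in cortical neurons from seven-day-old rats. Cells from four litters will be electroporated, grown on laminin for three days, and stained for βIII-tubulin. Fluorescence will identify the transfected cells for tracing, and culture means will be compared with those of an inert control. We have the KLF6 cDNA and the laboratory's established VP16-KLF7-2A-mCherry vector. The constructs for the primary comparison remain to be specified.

Neurite lengths from cells expressing KLF6-2A-mCherry can miss most of KLF6's effect, although the related VP16-KLF7 works in that arrangement. The primary comparison will therefore be untagged KLF6, with its stop codon, against EBFP in the same CMV backbone. Both groups will receive one part separate EGFP plasmid to four parts test or control plasmid, with equal total DNA. We will trace green neurons and confirm elevated KLF6 by immunostaining. Because evidence for the 2A penalty is limited, any linked construct will be judged directly against untagged KLF6 before use.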